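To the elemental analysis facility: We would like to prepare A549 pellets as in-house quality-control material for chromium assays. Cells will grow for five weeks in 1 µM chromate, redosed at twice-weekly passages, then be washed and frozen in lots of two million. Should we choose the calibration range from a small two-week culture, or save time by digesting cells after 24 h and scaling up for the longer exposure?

Thank you for asking. Your second option lets a brief exposure speak for a long one, and effects often subside while the treatment carries on. Cells under permanent mild stress, for instance, can show none of the usual markers of sudden stress, possibly because feedback damps them. Your readout is metal content, and the cause may differ, but scaling up would probably place the standards too high. The pellets might fall below your lowest one, leaving you unable to assign them a value.

Please run the two-week culture. For reasons still unresolved, passaged A549 cells can hold only about a third of their first-day chromium, even with fresh doses and reduced growth. Send us a pellet each week, with its cell count and mean cell volume, keeping harvest density, medium volume and time since dosing fixed. We will centre the initial standards on the digest equivalent of 90 µM intracellular chromium, spanning roughly 20–400 µM.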